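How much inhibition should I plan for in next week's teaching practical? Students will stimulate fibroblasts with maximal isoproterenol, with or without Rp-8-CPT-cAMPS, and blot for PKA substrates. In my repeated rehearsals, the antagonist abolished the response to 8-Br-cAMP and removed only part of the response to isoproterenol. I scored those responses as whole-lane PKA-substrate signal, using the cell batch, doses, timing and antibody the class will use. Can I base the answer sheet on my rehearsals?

Check which readout your prediction comes from. Yours comes from the same blot under the same conditions, so go ahead and predict partial loss. Trouble arises when someone predicts bands from a downstream function, which may survive inhibition because it needs only a small, saturated pool of PKA. You are making no such jump between readouts. For each rehearsal, calculate 1 − (increase over basal with antagonist)/(increase over basal without antagonist), and put the mean and range on the answer sheet, allowing for extra scatter in student hands.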